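Can you predict what an organism will do from its present surroundings? Take yeast's ADH2 promoter, a gene switch that works strongly in ethanol-grown cells. Let cells in minimal medium come to ethanol by running out of glucose, and it's feeble, possibly because they can no longer make much protein.

Or take killifish. Keep and test them warm, give them a month in the cold, and they retain extra heat tolerance, perhaps because adjusting to cold is slow. In both cases, you need to know where they've been.

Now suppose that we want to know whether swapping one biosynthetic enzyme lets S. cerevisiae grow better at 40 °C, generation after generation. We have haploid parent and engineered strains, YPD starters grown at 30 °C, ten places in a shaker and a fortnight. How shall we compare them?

Our cells have been somewhere too. The cool starter is their glucose phase, their warm aquarium, and its influence may follow them into the test. In yeast, it turns out, the better strain can look ordinary for a day or two, possibly while both use up what they made beforehand. Stop there and you'd call the swap a failure.

So give each strain five independent lineages at 40 °C. Each day, at the same hour, read the density and dilute back to OD600 0.1 in fresh medium. Do that for about seven passages, longer if the numbers are still moving. When they've steadied, average each lineage's last three readings and compare the strains on those.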